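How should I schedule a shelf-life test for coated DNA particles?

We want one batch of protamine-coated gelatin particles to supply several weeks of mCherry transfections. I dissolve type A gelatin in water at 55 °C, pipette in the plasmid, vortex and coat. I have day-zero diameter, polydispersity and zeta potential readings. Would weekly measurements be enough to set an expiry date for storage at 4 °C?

Remake the batch before starting the clock. Your plasmid apparently meets the gelatin at 55 °C, which more than doubles particle size and greatly widens the spread. You would be dating a preparation that was poor from the outset.

After dissolving the gelatin, cool it to 37 °C and warm the DNA to match. With both in purified water around pH 6, add one volume of 100 µg/mL plasmid to one volume of 3 mg/mL gelatin. Vortex for 60 seconds at top speed. Look for 150–200 nm and polydispersity around 0.2. Check ratios across 20:1 to 100:1 too, since your materials could put this 30:1 recipe at charge neutrality, where it would aggregate.

Next, before adding protamine, alternate 30 minutes at 55 °C with 5 minutes at 0 °C for four cycles. Heating at this stage stabilizes the particles without chemical crosslinking, and can extend size stability from days to weeks.

That benefit is thinly documented and known only at 30:1, so keep an uncycled portion. Size both on days zero and three, then weekly, and confirm transfection at your proposed expiry.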